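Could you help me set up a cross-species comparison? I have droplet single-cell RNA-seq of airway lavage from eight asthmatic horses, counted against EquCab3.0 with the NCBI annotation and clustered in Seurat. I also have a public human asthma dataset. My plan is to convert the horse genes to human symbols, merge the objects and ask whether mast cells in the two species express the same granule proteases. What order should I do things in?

Settle the identity of the horse tryptase row before converting anything. In NCBI's EquCab3.0 annotation, reportedly release 103, tryptase appears to be labelled RET. Because RET is also a valid human symbol, matching by name would silently pair those counts with a kinase, and horse mast cells would seem to lack a major protease.

1. Locate the horse mast cells with MS4A2, FCER1A, LTC4S, HPGDS and GATA2.
2. Rank their markers by fold change, watching for RET or any other name that makes little biological sense.
3. Take that gene's protein from your own reference and align it with human tryptases. Expect about 275 residues, high homology and the catalytic histidine, aspartate and serine. True RET has about 1,100 residues. Releases differ, so do not skip this check.
4. Confirm that its expression coincides with MS4A2 and FCER1A.
5. If everything agrees, correct your conversion table, then merge.

This evidence is indirect and cannot separate TPSAB1 from TPSB2, so compare the row with the two human genes combined, labelled "tryptase (annotated as RET)".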